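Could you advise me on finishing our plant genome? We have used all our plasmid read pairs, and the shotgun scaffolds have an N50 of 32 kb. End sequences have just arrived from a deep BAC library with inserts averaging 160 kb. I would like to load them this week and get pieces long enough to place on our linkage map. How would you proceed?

Hold the BACs back. Each pair reaches about five scaffolds along, so even deep coverage can thread neighbors into separate, interleaved chains and inflate the assembly.

First find an independent assembly of a close, collinear cultivar or subspecies. A fragmented draft will do, since it mostly breaks elsewhere. Align it to yours, and join scaffolds that unique matches place consecutively on one of its scaffolds, requiring two pieces of evidence per join. Take order, orientation and rough spacing, never bases. Then add the BACs, and check the borrowed order against your linkage map.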